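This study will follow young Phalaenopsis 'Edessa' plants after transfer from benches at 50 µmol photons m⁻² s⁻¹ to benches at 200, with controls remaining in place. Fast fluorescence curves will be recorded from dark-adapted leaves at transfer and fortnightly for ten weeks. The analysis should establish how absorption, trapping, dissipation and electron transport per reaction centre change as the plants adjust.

Flux values arise from a model applied to the first moments of the fluorescence rise. The standard JIP equations convert its initial slope into fluxes by assuming that photosystem II units pass no excitation to one another. Estimated sharing, called connectivity, can be about half as high again after six to ten weeks at the dimmer level. Allowing for it can remove the significance of a bench difference or reverse its direction, so each date will be analysed as follows.

1. We will sample leaves of the same age in both groups, keeping instrument settings constant.
2. We will read F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and Fm at the maximum.
3. The observed early rise will be W = (F100 − F50)/(FJ − F50). Its expected value without sharing will be WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
4. With VJ = (FJ − F50)/(Fm − F50), the curvature constant will be C = (WE − W)/[VJ × W × (1 − WE)].
5. All four fluxes will be multiplied by 1 + C from the same trace. Factors will not be pooled or carried over between dates.
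6. We will fit identical repeated-measures models to corrected and uncorrected fluxes, and compare 1 + C between groups.

Why should growth light affect the calculation? Most likely, dim light increases excitation sharing, which flattens the early rise and makes the standard equations underestimate the controls' fluxes more. Leaf optics or a different mixture of photosystem II types might also bend the curve, so correction cannot be assumed to bring us closer to the truth.

Where the factors are similar and the tests agree, we will retain the standard comparison. Otherwise, we will present both versions, base our account of acclimation on their shared conclusions, and identify the remainder as dependent on the connectivity model.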